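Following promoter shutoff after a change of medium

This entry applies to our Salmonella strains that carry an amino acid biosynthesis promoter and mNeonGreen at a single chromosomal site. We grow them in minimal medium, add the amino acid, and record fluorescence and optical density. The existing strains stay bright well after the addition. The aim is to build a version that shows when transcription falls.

1. Fuse the ASV variant of the ssrA degradation tag to the reporter's C terminus. Plasmid half-lives favor AAV, but at single copy AAV and LVA can abolish the signal even from strong promoters. mNeonGreen responds unusually strongly to tags, so ASV already gives a half-life of around an hour. The host must have ClpXP.

2. Compare it with nonfluorescent cells and an untagged reporter at the same locus. Tagging may cost nearly half of an already modest signal. If only the tagged strain is dark, suspect excessive degradation and raise expression.

3. Measure decay yourself, because labs disagree and this advice may not suit every construct. Add chloramphenicol and spectinomycin to sensitive cultures, then read every ten minutes for three hours.

4. Subtract background, normalize to optical density, and record when tagged divided by untagged signal halves. The ratio helps separate degradation from changes that both strains share.

5. Repeat in each growth phase you need, and confirm a known shutoff. Turnover during prolonged starvation is uncertain.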